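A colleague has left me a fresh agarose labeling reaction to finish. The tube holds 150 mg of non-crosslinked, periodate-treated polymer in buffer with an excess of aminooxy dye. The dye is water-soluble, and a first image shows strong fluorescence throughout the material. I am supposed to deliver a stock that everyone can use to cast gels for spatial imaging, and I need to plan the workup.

Solubility tempts me to use water alone, but agarose can hold plenty of uncoupled dye after weeks of soaking, even when the washes look clean. I would be handing out a label that moves.

Instead, I'll shield everything from light, filter, and rinse with water (100 mL), acetone (150 mL) and DMSO (5 mL). Then comes the essential part: I dissolve the polymer entirely in DMSO (20 mL), precipitate it with acetone, filter, rinse with acetone (100 mL) and leave it in acetone (200 mL) overnight. Final rinses with water (50 mL) and acetone (100 mL) precede two days of drying.

The proof has to come from inside a recast gel. I'll photobleach several 10 µm spots and track them for 500 seconds, giving one 1–2 hours. Dividing the brightness that returns by the brightness lost tells me the mobile fraction. A portion washed only in water should show that I can detect recovery. If the purified portion recovers too, I'll redo the solvent treatment before sharing it.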